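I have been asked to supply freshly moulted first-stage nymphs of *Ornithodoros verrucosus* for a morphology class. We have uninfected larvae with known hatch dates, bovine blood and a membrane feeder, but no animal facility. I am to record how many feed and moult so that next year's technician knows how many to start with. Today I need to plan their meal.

A low feeding count can mean that larvae cannot attach to the membrane. Those of the related *O. tholozani* feed poorly that way, yet engorge when submerged in blood. That is unproven for my species, and unnecessary if mine use membranes well or moult unfed. Otherwise, I will pilot a few tubes, each with five larvae aged 14–32 days in 100 µL of heparinized bovine blood, kept at 35°C overnight. After washing and drying them, I will house them separately and count engorgement, deaths and moults before committing the rest.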